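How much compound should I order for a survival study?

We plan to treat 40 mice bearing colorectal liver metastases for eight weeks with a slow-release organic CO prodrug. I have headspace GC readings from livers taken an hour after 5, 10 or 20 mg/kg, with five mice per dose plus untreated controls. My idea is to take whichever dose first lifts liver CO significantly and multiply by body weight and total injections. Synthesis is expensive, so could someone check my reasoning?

Settle the dose differently before ordering. Liver contains plenty of endogenous CO, and variation between mice can hide what an effective dose adds. Your rule could have you buying and injecting far too much.

Order enough for a two- to four-week pilot in tumor-bearing mice, about six per group, comparing each regimen with its matched CO-depleted product. Image weekly. Agree beforehand to take the lowest tolerated dose that slows growth meaningfully, with the 95% interval for the difference in log-signal slopes below zero. Put that regimen into your multiplication.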